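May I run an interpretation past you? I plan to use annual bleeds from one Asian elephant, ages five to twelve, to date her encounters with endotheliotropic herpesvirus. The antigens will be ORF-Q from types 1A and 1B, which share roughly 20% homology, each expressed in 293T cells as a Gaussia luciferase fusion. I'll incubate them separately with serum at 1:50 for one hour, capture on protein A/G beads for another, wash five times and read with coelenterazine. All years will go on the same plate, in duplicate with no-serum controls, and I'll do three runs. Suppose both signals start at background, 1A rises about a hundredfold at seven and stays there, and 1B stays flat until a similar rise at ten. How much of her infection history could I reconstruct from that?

Cross-reaction is the first thing I'd weigh, but at roughly 20% homology few epitopes should be shared. Your series also tests it: even 5% cross-recognition of a hundredfold 1A signal would lift 1B severalfold, given similar backgrounds, yet 1B stays flat through three bleeds. An abrupt, equally large rise at ten fits a new antigen much better than a broadening response.

Saturation matters more for the plateau. Serum at 1:50 contains roughly 0.2 to 0.4 mg/ml IgG, so even a small specific fraction could bind most of the fusion protein. That could hide later boosts unless you titrate the sera, but it wouldn't create either rise.

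You could reasonably infer a first 1A infection between the bleeds at six and seven, then a first 1B infection between nine and ten, allowing a few weeks for antibodies to develop. The first infection evidently didn't prevent the second. Strictly, you are identifying viruses with 1A-like and 1B-like ORF-Q, since this gene varies among strains. You couldn't count reactivations or repeat exposures, infer illness, or exclude viruses that these two antigens miss.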